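Predictions drift toward the cases on which their constants were measured. Replication speeds taken from other bacteria, for example, suggest that a slow grower contains few half-copied chromosomes. Its replication is probably also slow, however, and a single gene near the starting point can register well above one copy. An unexpected reading then gets blamed on the sample, when the expectation was at fault.

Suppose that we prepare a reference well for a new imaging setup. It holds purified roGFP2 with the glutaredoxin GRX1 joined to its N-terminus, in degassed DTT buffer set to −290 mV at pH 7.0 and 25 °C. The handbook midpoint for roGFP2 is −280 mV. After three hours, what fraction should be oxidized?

The obvious calculation again takes its constant from one subject and applies it to another, which forces them to look alike. The handbook midpoint stands where the borrowed speed stood, and predicts about 31% oxidation. A higher reading might be blamed on an air leak, much as the extra gene signal is blamed on duplication.

Expect about 50%. This cannot be deduced from the analogy, but rests on limited measurements: the fusion's midpoint is near −290 mV, against −278 mV for free roGFP2. Glutaredoxin acts as a catalyst, yet its attachment evidently changes the sensor, by an unproven mechanism. Confirm the gap by titrating both proteins in the same buffer series. Then give the imaging software the fusion's midpoint, because −280 mV would make every potential about 10 mV too oxidizing.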